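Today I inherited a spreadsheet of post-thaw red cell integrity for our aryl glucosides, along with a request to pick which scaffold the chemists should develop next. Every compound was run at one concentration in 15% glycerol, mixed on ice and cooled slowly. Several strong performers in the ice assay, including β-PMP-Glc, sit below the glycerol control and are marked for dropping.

All these samples were mixed on ice. That alone can turn β-PMP-Glc from helpful to harmful, so this ranking could send synthesis in the wrong direction. Whether the analogues behave likewise is unknown. Before choosing, I'll request reruns starting with 10 minutes at room temperature, then mapping 0, 5, 10 and 30 minutes warm and cold, each against glycerol treated identically. Each compound also needs doses above and below the original, since a twofold change can flip the verdict. I'll recommend a scaffold using each compound's best reproducible post-thaw advantage.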